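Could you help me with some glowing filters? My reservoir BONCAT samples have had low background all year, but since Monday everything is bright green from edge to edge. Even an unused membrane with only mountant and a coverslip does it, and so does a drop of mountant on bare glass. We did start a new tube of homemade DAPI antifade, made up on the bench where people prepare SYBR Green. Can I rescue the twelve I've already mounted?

The new antifade is almost certainly the source, since it glows on bare glass. SYBR Green contamination is my first bet, followed by a degraded ingredient, especially if you use p-phenylenediamine and it has turned brown. Compare drops of the new mountant, an old or commercial one, and plain water on clean slides at the same exposure. If all three glow, check the immersion oil and filter cube instead. Otherwise, remake it from fresh stocks with clean pipettes, away from that bench, and test a drop before use.

The twelve may be recoverable, because the clicked dye is covalently attached and survives washing. Try one first. Float off the coverslip in PBS, wash the filter three times for ten minutes in fresh PBS, then for a few minutes each in 50% and 80% ethanol. Dry it and remount in clean DAPI antifade, keeping the others cold and dark meanwhile.

The catch is that SYBR bound to DNA can survive washing and make inactive cells look positive. Put a killed or no-analogue control through the same bad mountant and washes. If its cells are as dark as in your earlier controls, and DAPI counts hold up, wash and score the rest. If they stay green, trust only the total counts and repeat the click on spare filter sections or fixed sample.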